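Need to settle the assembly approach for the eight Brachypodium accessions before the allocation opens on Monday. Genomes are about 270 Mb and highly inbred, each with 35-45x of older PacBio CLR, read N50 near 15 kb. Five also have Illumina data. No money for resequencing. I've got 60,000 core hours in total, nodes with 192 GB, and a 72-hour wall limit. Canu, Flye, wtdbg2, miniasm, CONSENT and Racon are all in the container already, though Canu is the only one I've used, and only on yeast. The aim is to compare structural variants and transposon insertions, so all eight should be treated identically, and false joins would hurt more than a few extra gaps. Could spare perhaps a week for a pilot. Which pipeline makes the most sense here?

I'd use Flye on the raw reads, followed by the same long-read polishing for all eight. It handles CLR well at this depth and should fit your nodes and wall limit comfortably, probably at hundreds of core hours per assembly, against thousands for Canu.

Start with --pacbio-raw, --genome-size 270m and 32 threads, leaving scaffolding off. If you have the subread BAMs and can add pbmm2 and an Arrow version supporting your chemistry, polish with that. Otherwise, use two Flye polishing iterations. Keep the Illumina data for checking accuracy with Merqury, since polishing only five would introduce a batch effect.

Spend the pilot running Flye and Canu on your weakest accession with Illumina data, plus Flye on the best. Canu resumes when resubmitted in the same directory, so the wall limit is manageable. Align the assemblies to each other and the appropriate reference (Bd21 for B. distachyon), then inspect disagreements in the mapped reads. Clustered clipping with no spanning reads suggests a false join. Switch to Canu if it makes clearly fewer errors or recovers more intact LTR elements, and costs under about 5,000 core hours per accession, leaving room for reruns.

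I'd skip wtdbg2 and miniasm, since you need repeat accuracy more than speed, and Flye doesn't need CONSENT correction. Give Canu raw reads too, since replacing its own correction with CONSENT can leave the assembly fragmented and incomplete.

For the comparison, break unsupported joins, call variants from contigs with SVIM-asm, and confirm them from reads with Sniffles. Annotate transposons with one shared library, and score an insertion as absent only where sequence spans the empty site, so that gaps don't become apparent deletions.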